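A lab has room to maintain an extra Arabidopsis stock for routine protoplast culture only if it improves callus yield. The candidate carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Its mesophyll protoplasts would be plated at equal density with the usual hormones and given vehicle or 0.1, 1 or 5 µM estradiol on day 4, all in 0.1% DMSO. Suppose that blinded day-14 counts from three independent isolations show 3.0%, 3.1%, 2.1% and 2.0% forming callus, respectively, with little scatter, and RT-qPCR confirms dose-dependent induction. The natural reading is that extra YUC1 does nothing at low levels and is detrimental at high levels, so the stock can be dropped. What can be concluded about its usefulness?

Your counts are blinded, density and DMSO are matched, and the isolations agree, so the fall from about 3% to 2% is credible. RT-qPCR also rules out failed induction. Excess auxin on top of the usual hormones could explain the fall, although so could estradiol itself or strong XVE activation. That ambiguity limits what you can say about YUC1, but it hardly affects the stock decision, since you would not use those doses either way.

What matters for that decision is whether this line yields more callus than the stock you already use, and all four groups come from the candidate. Treating its vehicle group as equivalent to your usual stock assumes that the transgene does nothing without estradiol. XVE constructs can leak, depending on the insertion site, and a little extra auxin synthesis could matter in the donor leaves or during the first days of culture. Dose-dependent induction shows that expression rises above the baseline, but not that the baseline is normal.

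Suppose your usual stock gave 1.5% under these conditions. The candidate would then double the yield without any inducer, with low induction adding nothing and higher induction overshooting. If your usual stock gave 3%, the candidate would offer no advantage. Your four numbers fit both situations equally well, and they lead to opposite decisions.

You can therefore conclude that adding estradiol on day 4 gives no useful gain at these doses and lowers yield at 1 and 5 µM, but the usefulness of the line remains untested. Before dropping it, compare the uninduced candidate with your routine stock, grown and isolated side by side, using the same three isolations and blinded counts. Keep it if it gives a worthwhile increase in that comparison, and drop it otherwise.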